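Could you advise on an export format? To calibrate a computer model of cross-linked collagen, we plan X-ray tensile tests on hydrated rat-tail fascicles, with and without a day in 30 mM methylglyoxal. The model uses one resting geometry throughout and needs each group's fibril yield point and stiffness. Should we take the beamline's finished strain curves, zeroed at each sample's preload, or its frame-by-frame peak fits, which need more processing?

The finished curves express every sample relative to its own initial state, and your treatment comes before that state is measured. When a baseline drops, everything reckoned from it seems to grow. Urine analysts meet this when they divide by overall urine concentration: after someone drinks, a perfectly steady signal appears to climb.

Your baseline is the collagen repeat distance at preload, D₀, and methylglyoxal is what moves it. Fibrils starting at 67.5 and 66 nm, and both yielding at 70 nm, would show strains of 3.7% and 6.1%. Applied to one resting geometry, those percentages would make your cross-linked model yield at a length that the real fibrils never reach.

Take the peak fits. Your treatment can shorten D₀ by 1–2 nm, which rivals the whole native extension to yield, about 2.4 nm. Convert the fits to periods and compare D₀ between groups before anything else. If it has shifted, give the model separate resting periods and fit it to absolute D at yield. For stiffness, divide tissue stress by the fibril area fraction, about 0.74, and take the steepest slope of the smoothed curve against D, in MPa/nm. Keep percentage strain as a supplementary description.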